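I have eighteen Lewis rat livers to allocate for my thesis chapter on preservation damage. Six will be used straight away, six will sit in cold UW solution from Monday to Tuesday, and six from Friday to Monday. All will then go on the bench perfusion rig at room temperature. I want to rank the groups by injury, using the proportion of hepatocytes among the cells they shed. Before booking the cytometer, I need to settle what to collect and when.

The weekend group decides this. Those livers will be severely injured, and in the first effluent their hepatocyte share will be about an eighth of the one-day group's. If I simply caught the first runoff, I would rank the two stored groups backwards. I need the perfusate that accumulates over a full recirculation.

For each liver I will do the following.

1. I'll cannulate the portal vein and hold the rig at 21 °C.
2. I'll divert the first 100 ml so that it never enters the reservoir.
3. I'll recirculate 400 ml of oxygenated, supplemented Williams Medium E for 3 hours, raising pressure to 5 mmHg over 30 minutes and capping flow at 25 ml/min.
4. I'll mix the perfusate, record its volume and stain a measured portion. Whole, nucleated cells that are ASGR1-positive and negative for leukocyte and endothelial markers count as presumed hepatocytes.
5. I'll divide by all nucleated cells for the share, and multiply hepatocyte concentration by volume for the absolute count. I need both, since the share rises partly because fewer other cells come out.

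I expect almost nothing from fresh livers, roughly a sixth at one day and roughly half at three. The one-day values will scatter widely, so my conclusions will concern groups and not single grafts.

Could I shorten the run? Badly injured hepatocytes may have lysed already or may need sustained perfusion to detach, but those are only possibilities. The sample that works differs from the flush in timing, volume and recirculation together, so I'll copy all of it.

To check my rig, I'll keep the diverted fluid from a few livers in each stored group and compare share, count and aspartate aminotransferase between fractions. I'm booking the cytometer for the afternoons, after the three hours are up, and ranking on the recirculated samples.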